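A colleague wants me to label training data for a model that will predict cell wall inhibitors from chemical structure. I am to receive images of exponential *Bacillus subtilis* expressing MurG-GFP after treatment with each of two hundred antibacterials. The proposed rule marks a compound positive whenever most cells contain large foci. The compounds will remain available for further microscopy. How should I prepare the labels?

That rule would mark valinomycin positive alongside vancomycin and nisin. All three give large foci, yet wall synthesis continues under valinomycin. My model could end up learning to find ionophores.

I need GFP-MreB image pairs, 30 seconds apart, with those drugs as references. In each overlay I will judge only unclustered, membrane-bound spots. DiSC3(5) and GFP-MinD together will supply a separate depolarization column, since a compound can do both. I will label arrested MreB positive and moving MreB negative, and withhold compounds that leave nothing scoreable.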